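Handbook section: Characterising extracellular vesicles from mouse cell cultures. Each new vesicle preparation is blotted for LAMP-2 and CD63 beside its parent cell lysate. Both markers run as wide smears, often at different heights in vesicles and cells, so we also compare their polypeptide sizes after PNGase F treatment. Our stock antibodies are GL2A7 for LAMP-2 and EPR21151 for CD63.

The usual habit is to keep the stock antibodies throughout, but GL2A7 will probably leave the digested LAMP-2 lanes blank.

1. Use a LAMP-2 antibody validated after deglycosylation, because the 40-50 kDa product is visible only if binding survives. An isoform-matched tail antibody is a good candidate.
2. Keep EPR21151, because it has detected digested CD63 and can show that the enzyme worked.
3. Compare both LAMP-2 antibodies on mock-treated and digested spare lysate first, because experience with GL2A7 is mixed elsewhere and vesicles are scarce.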